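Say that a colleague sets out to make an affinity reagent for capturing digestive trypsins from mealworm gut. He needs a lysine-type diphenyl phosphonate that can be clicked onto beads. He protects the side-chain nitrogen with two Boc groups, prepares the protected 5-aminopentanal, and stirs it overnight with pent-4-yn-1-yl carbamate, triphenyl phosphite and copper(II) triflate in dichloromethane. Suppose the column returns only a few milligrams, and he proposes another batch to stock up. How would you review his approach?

Another batch would probably waste his materials, as yields of 5% or below are typical of that aldehyde in this Birum-Oleksyszyn reaction. Replacing it with 5-azidopentanal should bring the step to about 60–70%, with the same alkynyl carbamate, phosphite and catalyst. The azide is an explosion hazard, calling for shielded, small-scale work and no distillation. Stirring the product with polymer-supported triphenylphosphine in wet THF for 72 hours then provides the amine. He should remake the intermediate this way, confirm on a portion that reduction spares the alkyne and esters, and reduce the remainder.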